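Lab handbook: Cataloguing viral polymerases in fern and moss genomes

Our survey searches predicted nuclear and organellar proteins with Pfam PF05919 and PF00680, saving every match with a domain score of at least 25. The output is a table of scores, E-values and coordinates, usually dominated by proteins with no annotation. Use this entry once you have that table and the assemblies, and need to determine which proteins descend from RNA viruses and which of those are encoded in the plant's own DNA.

A protein enters the table because it resembles the sequences used to train a profile. For these two profiles, those sequences have included reverse transcriptase (RT) relatives, such as maturases, alongside RNA-dependent RNA polymerases (RdRps). Plant RTs can therefore score well, and raising the cutoff is no reliable cure. A permissive search may overcount about tenfold. That estimate rests on little evidence, and the RT share among top hits is unknown, so measure it here.

1. Infer a tree from each source alignment, and identify RdRp and RT groups from members with established functions or domains. Releases may differ.

2. If both groups occur, build a profile from each, so that the two origins can compete. Otherwise, go to step 4.

3. Calculate D = RdRp bit score − RT bit score for every hit. Keep positive values and mark near ties unresolved. This is the decisive step, because it asks which family fits better.

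4. Remove proteins with a strong RT BLAST match or an RT-like PalmScan core, to catch stragglers.

5. Require two or more of the following: a PalmScan RdRp core, Foldseek above 100 bits against an RdRp structure, BLASTP above 50 bits against a known RdRp, an RdRp HMMER domain score above 50, or a branch length below 1.5 to a known RNA virus. Beating RT is insufficient alone, although these heuristic tests are not independent.

6. Put RTs in the candidate tree, since purely viral references guarantee viral neighbours.

7. Process known RTs and RdRps withheld from training. Their D values define a near tie.

8. Keep candidates that merely match uncharacterized host proteins, and prescreen such entries in negative controls. Some are unlabelled RdRps.

9. Confirm host flanking DNA before writing "endogenous", because ancestry does not show integration.

10. Record the survivors at each step, so that readers can see what each filter removed.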